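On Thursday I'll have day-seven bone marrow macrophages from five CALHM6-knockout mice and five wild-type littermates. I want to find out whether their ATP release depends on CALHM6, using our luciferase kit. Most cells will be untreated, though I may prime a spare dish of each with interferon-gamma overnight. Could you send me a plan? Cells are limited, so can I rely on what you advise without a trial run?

For your untreated macrophages, the procedure below is known to work, and you can use it directly with its controls. Whether it works after priming is open, so the spare dishes must count as a pilot.

The key choice is to collect ATP throughout a long stimulation. Taking calcium away briefly works for CALHM1, but a 20-minute chelation gives no detectable CALHM6-dependent release in your cell type, primed or unprimed. The explanation is unknown, but you needn't spend cells confirming the failure.

1. Distribute resting cells from each mouse into 48-well plates, 150,000 to a well, in regular calcium-containing medium.
2. Give test wells 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 simultaneously. The ARL 67156 inhibits ATP breakdown.
3. Give control wells from every mouse just the inhibitor.
4. Wait three hours, leaving the same medium in place.
5. Run the supernatants through your kit beside nanomolar ATP standards made up in matching medium.
6. Calculate test minus control for each mouse. Subtract the mean knockout rise from the mean wild-type rise.
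7. Assay LDH release too, because extra lysis in one genotype would imitate a real difference. Similar LDH rules out only a gross imbalance, as a trace of lysis can yield nanomolar ATP.

Controls should sit at about 10 nM regardless of genotype. Expect stimulated wild-type cells to reach a little over twice that, and knockouts to show only about a quarter of the wild-type increase. Such a result supports dependence on CALHM6, without establishing that ATP crosses its pore.

You can rely on the conditions as a set. They aren't known optima, and nobody has established which components, calcium included, could be left out. On Thursday, run the full recipe on resting cells from all ten mice, and let that comparison answer your question.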